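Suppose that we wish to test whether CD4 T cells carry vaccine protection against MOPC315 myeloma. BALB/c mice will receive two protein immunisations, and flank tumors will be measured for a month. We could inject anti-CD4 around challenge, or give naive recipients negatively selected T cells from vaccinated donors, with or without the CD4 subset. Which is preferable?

The first design lets one marker determine what is destroyed throughout an animal. Lineage markers are often less exclusive than advertised: neurofilament-M, a traditional ganglion cell label, also marks other neuronal precursors in early chick retina. Here the unintended bearer could be the tumor, whose suppression would make protective T cells seem dispensable.

A depleting antibody can attack even a tumor of another lineage. MOPC315 reportedly expresses CD4, the probable reason that anti-CD4 restrains it. Stain the challenge stock and recovered tumor cells with the depleting clone first. Unless both are negative, choose transfer, verifying that the complete T cell preparation protects better than cells from control donors. Do not simply deplete earlier, because antibody can linger until challenge.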